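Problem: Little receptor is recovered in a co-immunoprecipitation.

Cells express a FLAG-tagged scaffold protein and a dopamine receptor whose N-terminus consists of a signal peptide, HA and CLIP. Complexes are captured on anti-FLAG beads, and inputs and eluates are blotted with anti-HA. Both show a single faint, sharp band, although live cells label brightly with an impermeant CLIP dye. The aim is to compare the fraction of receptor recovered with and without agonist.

Possible cause: The blot may show only immature receptor. On such constructs, anti-HA can miss the predominant mature, N-glycosylated species despite denaturation. Bright surface labeling alongside only an immature band points this way.

Remedy: Change the detecting antibody before optimizing capture.

1. Rerun inputs and eluates, heated at 60–65 °C in reducing buffer, and probe with a CLIP-reactive anti-SNAP antiserum.
2. Include lysates of parental cells and of cells exposed to about 6 µM tunicamycin throughout receptor expression. On this blot, receptor bands are absent from the parental lane, and the mature band gives way to a faster one with tunicamycin.
3. Subtract background and add the mature and immature signals in each lane. Divide input sums by a loading signal to compare expression. For recovery, divide the eluate sum by the input sum, scaling each for the fraction loaded.

Limits: This behavior is known qualitatively for one construct and one HA antibody. Test yours by probing duplicate lanes with both antibodies, and keep anti-HA only if the patterns agree.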